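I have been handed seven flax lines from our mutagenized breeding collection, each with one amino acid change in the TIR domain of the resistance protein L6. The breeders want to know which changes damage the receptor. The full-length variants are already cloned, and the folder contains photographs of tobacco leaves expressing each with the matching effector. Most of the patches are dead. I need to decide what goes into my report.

First I must put every change into a TIR fragment whose wild-type version reliably kills tobacco tissue, and express it without effector. Overexpressed complete receptors can still kill despite a signaling defect, so these photographs cannot clear anything. Each leaf needs wild-type fragment and GFP controls, with scoring around day three. I will repeat the full-length test alongside and blot both forms before collapse. Reproducibly weaker death in either, at normal protein levels, means impairment. Flax might tolerate a defect seen only in the fragment, so I will check those lines genetically.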